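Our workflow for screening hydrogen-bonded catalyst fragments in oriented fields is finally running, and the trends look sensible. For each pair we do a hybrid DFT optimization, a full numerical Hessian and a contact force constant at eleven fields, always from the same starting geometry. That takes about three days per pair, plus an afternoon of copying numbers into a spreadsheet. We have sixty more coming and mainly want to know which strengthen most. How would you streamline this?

I'd rank by the gain in binding energy and drop the full Hessians. Contact force constants measure the well's curvature rather than its depth, and contact lengths can plateau while binding grows. Screen at three fields (zero and two pointing from donor to acceptor, since opposing fields can flip pairs), saving the complete treatment for the best ten.

- Start each optimization from the neighboring field's geometry and orbitals, keeping the orientation to the field controlled.
- Optimize each monomer in the same field, dipole aligned, and subtract the pair's energy from their sum. Reuse shared fragments.
- Submit job arrays and have cclib or a short script write a CSV, flagging failures and proton transfers.

Test the shortcut against binding energies for your finished pairs first, since fragments may behave differently from small dimers. If curvature scrambles the ranking, use five fields. For the finalists, look for a supporting donor stretch red shift and bond elongation, trusting the energy where they disagree. Use analytic Hessians if your code supports them with fields.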